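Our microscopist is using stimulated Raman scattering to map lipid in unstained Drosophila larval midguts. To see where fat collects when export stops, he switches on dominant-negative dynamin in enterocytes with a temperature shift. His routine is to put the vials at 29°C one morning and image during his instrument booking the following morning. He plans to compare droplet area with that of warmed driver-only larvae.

The booking should move to about 6 hours after the shift, for both genotypes. Enterocytes with inhibited dynamin gain droplets within 3 hours, are heavily loaded by 6, and have lost much of that lipid by 24. A later failure of uptake is one untested explanation. Raman imaging can only detect the lipid still present, so his next-day maps could miss the export defect or even suggest the opposite. The exact peak is uncertain, so he should image a few guts at 3, 6 and 9 hours before fixing the schedule.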